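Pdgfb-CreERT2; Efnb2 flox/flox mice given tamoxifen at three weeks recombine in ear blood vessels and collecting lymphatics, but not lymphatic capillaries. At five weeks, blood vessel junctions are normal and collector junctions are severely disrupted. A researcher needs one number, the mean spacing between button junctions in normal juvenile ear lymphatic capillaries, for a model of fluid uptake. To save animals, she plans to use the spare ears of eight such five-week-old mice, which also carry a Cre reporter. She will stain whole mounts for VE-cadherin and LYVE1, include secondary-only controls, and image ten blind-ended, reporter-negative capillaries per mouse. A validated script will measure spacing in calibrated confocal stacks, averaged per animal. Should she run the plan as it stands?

I need these capillaries to be correctly identified, accurately measured and normal. Blind ends and LYVE1 settle identity, while the staining controls, calibrated stacks and validated script cover measurement. Eight animal averages should give a usable mean.

That leaves "normal", which rests on the capillaries being unrecombined. A reporter can miss deletion at another locus, but this driver is already known to spare capillaries, so I accept that they retain Efnb2. Could leaky blood vessels be flooding the tissue? Their junctions are normal, which removes the obvious reason to expect that.

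But these capillaries drain into collectors whose junctions are severely disrupted. Leaky collectors can return lymph to the tissue and impair clearance, changing pressure and flow upstream and possibly causing inflammation. Would buttons respond? They are remodelable structures whose maturation depends on local conditions, including flow, and they can revert toward zippers in inflamed tissue. Up to two weeks of altered drainage in a growing ear is long enough for that. So a genetically intact capillary could still have abnormal spacing.

I don't know that spacing has shifted, but nothing in her plan would reveal it. All eight mice share the collector defect, so they could agree closely on a biased value, which would then enter the model as normal. She could compare them with healthy ears, but those ears would supply her number directly, making the mutants unnecessary. Spare tissue from healthy mice would also preserve the saving in animals.

She should change the tissue source. I would run the same staining and analysis on spare ears from five-week-old Cre-negative littermates or wild-type mice of the same background, and leave the mutant ears out of the estimate.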